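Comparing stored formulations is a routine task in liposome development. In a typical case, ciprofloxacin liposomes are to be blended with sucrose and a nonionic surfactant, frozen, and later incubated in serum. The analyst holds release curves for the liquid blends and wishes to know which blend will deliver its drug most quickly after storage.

Test-freeze every blend, rejecting any that deposits solids or clouds within thirty minutes of thawing. Liquid performance is a poor guide: polysorbate 80 causes agglomeration despite sucrose, whereas polysorbate 20 and Brij 30 do not. For the survivors, report initial percent free drug, R0, separately from subsequent release, 100 × (R30 − R0)/(100 − R0), where R30 is the thirty-minute percentage. Compatible surfactants chiefly raise R0. The retained drug crystallizes and releases at approximately half its former rate. Because evidence is limited, verify this against an unfrozen control.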